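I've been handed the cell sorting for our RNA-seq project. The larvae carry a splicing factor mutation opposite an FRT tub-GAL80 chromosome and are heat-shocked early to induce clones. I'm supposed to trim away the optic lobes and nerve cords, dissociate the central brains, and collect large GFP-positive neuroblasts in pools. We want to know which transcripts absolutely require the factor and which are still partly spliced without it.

A GFP gate will also collect heterozygous neuroblasts that have heritably silenced tub-GAL80. Their normal transcripts would look like residual splicing, and I can't separate them after pooling. I need a GAL4-independent RFP distal to the FRT on the GAL80 arm, so I can collect GFP-positive, RFP-negative cells and record how many green cells stay red. Low GAL80 read counts would prove nothing, since both populations lack that RNA. Before sorting, I'll gauge our background by counting clones per lobe, zeros included, in matched siblings without heat shock.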